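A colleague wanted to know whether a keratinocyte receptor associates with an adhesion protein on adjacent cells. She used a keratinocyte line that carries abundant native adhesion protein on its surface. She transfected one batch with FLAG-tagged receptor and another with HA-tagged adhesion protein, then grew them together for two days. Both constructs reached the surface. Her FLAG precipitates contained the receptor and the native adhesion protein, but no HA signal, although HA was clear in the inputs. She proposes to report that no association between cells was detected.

Her reading is sound. A mixing experiment can give a false negative when the bait needs the partner in its own membrane before it can capture a neighbour's copy, and the bait cells lack that partner. The remedy would be to supply it and blot for a distinguishable version from the neighbours. Her receptor cells, however, already carry plenty of native partner, which even precipitates with the receptor, and HA marks only the neighbours' copy. She needs no extra co-transfection and can report that association between cells was undetected under these conditions.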